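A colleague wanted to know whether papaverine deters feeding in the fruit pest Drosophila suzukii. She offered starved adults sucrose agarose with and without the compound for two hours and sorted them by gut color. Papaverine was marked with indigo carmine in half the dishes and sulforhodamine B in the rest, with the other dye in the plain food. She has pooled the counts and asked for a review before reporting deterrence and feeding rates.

Recalculate both quantities using only the dishes where papaverine carried sulforhodamine B. Indigo carmine loses visibility over time in papaverine food. In the other dishes, papaverine feeders could therefore pass as unfed, and mixed feeders as having eaten only plain sucrose. Pooling would inflate deterrence and lower the apparent feeding rate.

Future test dishes should all pair red papaverine with blue plain sucrose, alongside sucrose-only controls for dye preference. The evidence is qualitative and supplies no correction factor. She can check her own food by aging blue portions with and without papaverine.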